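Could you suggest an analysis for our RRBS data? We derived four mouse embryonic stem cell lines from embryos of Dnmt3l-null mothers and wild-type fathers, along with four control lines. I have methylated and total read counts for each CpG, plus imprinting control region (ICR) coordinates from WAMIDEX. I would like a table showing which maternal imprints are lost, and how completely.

Check the coordinates against your data before making the table. A catalogue can split or truncate an ICR, so strict overlap may discard nearly all the signal at a well-sequenced locus.

1. Test CpGs genome-wide, requiring at least 20 reads in every line, a difference of at least 25 percentage points, and q ≤ 0.01.
2. Plot every covered CpG, significant or not, across each ICR, its gaps and 1–2 kb flanks. Count tested and hypomethylated sites in each part.
3. Look for roughly 50% methylation in controls and severe loss across mutant lines. Merge intervals when the gap shows this pattern, and extend edges to the last adjoining CpG that does. Uniform padding could add nonimprinted DNA.
4. Fix these boundaries for all eight lines. Average 100 × methylated/total reads over all CpGs passing the depth filter, regardless of significance.
5. Report scores and CpG counts under both sets of boundaries, checking that controls stay near 50%.

Most intervals should need no change. Choosing edges and scoring in the same lines can exaggerate loss, so confirm important revisions in independent lines.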